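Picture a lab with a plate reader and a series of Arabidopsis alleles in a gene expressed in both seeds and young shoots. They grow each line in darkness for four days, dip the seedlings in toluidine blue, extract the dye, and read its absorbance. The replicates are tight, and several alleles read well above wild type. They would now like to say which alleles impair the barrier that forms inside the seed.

Those readings may be very precise, but ask yourselves what went into the wells. It came from seedlings that had spent days elongating. A cuticle can work in the embryo and fail afterwards, perhaps under the strain of that growth, and absorbance cannot tell you when it failed.

So take the embryos out of their seeds and stain them. Choose ones that are fully expanded but have not dried, checking this for every allele. Why so late? Even wild type admits dye until about mid torpedo and tightens only gradually, although its cuticle has looked continuous since heart stage. Sample early and you hide real defects or mistake slow development for leakage.

Put undamaged embryos in baskets, give them one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and rinse five times. Photograph plenty beside undyed controls, recording how many stain and how extensively. Wild type should be mostly clear.

Can you keep the plate reader? For embryos it needs its own validation, so check it against your visual scores before relying on it.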